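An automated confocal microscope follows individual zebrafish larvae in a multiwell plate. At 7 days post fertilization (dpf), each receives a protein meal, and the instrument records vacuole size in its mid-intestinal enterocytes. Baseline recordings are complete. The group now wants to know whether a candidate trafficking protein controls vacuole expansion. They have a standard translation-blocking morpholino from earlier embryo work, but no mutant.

The cells being imaged are specialized for pinocytosis, and the delivery method follows from that.

1. Their vacuoles fill with luminal contents, which include swallowed water. Morpholino dissolved in the well therefore enters these cells.
2. Although one expects endosomes to trap it, enough reaches its RNA target to give partial knockdown. Gavage and carriers are consequently unnecessary.
3. Oligo injected into eggs has largely worn off by this age, so exposure should start shortly before the recording. Immerse larvae at 6 dpf in 20 µM ordinary morpholino for 24 hours, and maintain it through feeding and imaging.
4. Amount equals concentration times volume, so a 0.2 ml well needs 4 nmol. Sibling wells receive matched control oligo.
5. Existing protein must decay, so allow about 48 hours if it is stable.
6. Only the pinocytic segment takes up oligo, so measure both vacuoles and remaining protein there.

Evidence for the method covers few targets. Confirm any change with a second oligo and a concentration series. Unchanged vacuoles could simply reflect residual protein.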